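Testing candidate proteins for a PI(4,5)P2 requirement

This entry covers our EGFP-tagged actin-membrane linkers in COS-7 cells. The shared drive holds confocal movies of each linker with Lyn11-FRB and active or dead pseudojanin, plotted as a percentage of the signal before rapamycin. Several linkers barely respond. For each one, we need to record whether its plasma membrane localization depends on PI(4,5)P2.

Steps 1, 2 and 5 matter most. The Lyn11-FRB anchor can lower membrane localization on its own, possibly leaving only a tightly held remnant. Our plots would miss this because both groups contain the anchor and start at 100%.

1. Image four conditions without rapamycin: linker only, linker with anchor, the whole system, and free EGFP. Equalize expression, total DNA and time since transfection so that the wells are comparable. Give lipid reporters their own wells, as they too can displace linkers.

2. Score each cell as L = 100 × M/(M + C), using mean membrane (M) and cytosolic (C) intensities. Compare raw scores, because rescaling removes the difference you are looking for. Check the linker's usual membrane structures as well.

3. Work out what full release would look like, using 100 × L(EGFP)/L(baseline). With EGFP at 12, a baseline of 48 could fall to 25%, but a baseline of 16 could fall only to 75%.

4. If the anchor reduces L, try less anchor plasmid or swap the tether. Neither fix is established, so confirm both a restored baseline and reporter release by rapamycin.

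5. Retest weak responders without the anchor. Co-express constitutively active 5-phosphatase IV for around 14 hours, and compare with inactive enzyme and linker only. To verify selective depletion, check that a PI(4,5)P2 reporter becomes cytosolic and a phosphatidylserine reporter does not.

6. Record loss unique to active enzyme as support for dependence. It could reflect recruitment, assembly or secondary effects of long depletion. Test direct binding on PI(4,5)P2 vesicles with and without phosphatidylserine, which can strengthen binding.

7. Accept the original movies as tests of retention over minutes if the anchor leaves L unchanged and well above EGFP. Interference is documented for just one oligomerizing protein, and oligomerization or membrane insertion could also explain resistance to acute depletion.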